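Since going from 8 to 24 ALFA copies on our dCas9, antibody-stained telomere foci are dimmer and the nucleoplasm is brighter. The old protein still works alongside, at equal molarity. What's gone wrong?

Most likely 24 copies is too many. With two-layer antibody detection, ALFA-tagged dCas9 brightens roughly in proportion from three to twelve copies, but at 24 labelling can weaken and background rise, possibly because the arrays impair dCas9. Antibody crowding alone would limit the gain in brightness but wouldn't explain the brighter nucleoplasm.

Stay with eight copies or, for a modest gain, try twelve as six at each terminus, checking it against the old protein on your telomeres. Five-residue glycine-serine linkers are fine, but don't count on spacing to add signal.

Long repeats are also prone to truncation, proteolysis and aggregation, so run both preps on a Coomassie gel and an anti-ALFA blot. A ladder or smear indicates fragments, so check the plasmid's repeat length, express at 16 to 18 °C, and repurify with protease inhibitors, ideally using affinity tags at opposite ends followed by size exclusion.

If it is intact, test for aggregation or nonspecific sticking. Spin at about 20,000 g for ten minutes, remeasure the concentration, and try threefold and tenfold less protein, with guide in excess and a wash containing 300 mM salt.

A labelled tracrRNA helps separate these from a detection problem. Weak guide foci mean poor loading or binding, while normal guide foci with weak antibody staining suggest a clipped array or limiting antibody. For the latter, try more antibody or the anti-ALFA nanobody. Include a no-guide slide, where persistent haze confirms guide-independent sticking.

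If one clean prep still loses to the old protein, drop the 24-copy design.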